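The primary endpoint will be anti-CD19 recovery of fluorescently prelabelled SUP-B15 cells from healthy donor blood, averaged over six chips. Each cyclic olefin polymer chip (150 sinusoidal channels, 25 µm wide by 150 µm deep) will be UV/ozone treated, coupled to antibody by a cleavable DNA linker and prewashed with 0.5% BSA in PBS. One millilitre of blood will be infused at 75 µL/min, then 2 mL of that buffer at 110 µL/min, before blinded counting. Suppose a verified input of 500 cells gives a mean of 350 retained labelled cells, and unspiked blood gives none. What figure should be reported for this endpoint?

Recovery is the number of labelled cells retained divided by the number introduced. The input has been verified, counting is blinded, and unspiked blood gives no events, so no background subtraction is needed.

Unspiked blood cannot show whether SUP-B15 cells would lodge or stick without the antibody, so it is worth estimating whether that could explain much of the count. These lymphoblasts are roughly 10 µm across and deformable, while the channels are 25 µm wide and 150 µm deep. Single cells have ample room to pass. The UV/ozone-treated surface is hydrophilic and blocked with BSA, and SUP-B15 cells grow in suspension with little tendency to attach to plastic.

The wash also works against casual adhesion. Dividing 110 µL/min among 150 channels gives a mean velocity of roughly 3 mm/s and a wall shear stress of roughly 8 dyn/cm², maintained for about 18 minutes. That should clear loosely attached cells while leaving those held by multiple antibody bonds. Nonspecific retention would have to involve dozens of cells per chip to alter the reading appreciably, and a handful is more plausible under these conditions. The endpoint is, in any case, the fraction recovered by the antibody-coated chip, which these counts measure directly.

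Recovery will be calculated for each chip, and the mean presented with the standard deviation across all six. With 350 of 500 cells retained on average, the figure to report is 70% recovery.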